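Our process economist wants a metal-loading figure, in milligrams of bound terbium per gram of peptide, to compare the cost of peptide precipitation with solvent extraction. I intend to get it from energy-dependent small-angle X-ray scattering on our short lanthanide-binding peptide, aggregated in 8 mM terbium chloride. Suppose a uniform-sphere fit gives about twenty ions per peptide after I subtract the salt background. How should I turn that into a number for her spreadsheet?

Refit before you convert anything. For these aggregates, a uniform sphere exaggerates the count about ten times, which would make your peptide cost per gram of terbium look ten times too low. Background subtraction leaves behind all the metal concentrated in the particles, and that model books every ion as bound. Much of it is probably just accumulated salt.

First, give the sphere three ingredients: the peptide–terbium complex, terbium chloride without peptide, and water. Next, fit the resonant, cross and nonresonant terms in a single calculation. Adjust the complex's ion count, the density and volume fraction of both complex and salt, and the particles' concentration and size distribution.

Then take r, the ions per peptide in the complex alone, which should be near two. The loading in milligrams per gram is 1000 × r × 158.9 / M, where M is the peptide's molar mass in grams per mole.

Tell her the figure is an estimate from a model whose phases can partly substitute for each other. Send her the loading calculated from r.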